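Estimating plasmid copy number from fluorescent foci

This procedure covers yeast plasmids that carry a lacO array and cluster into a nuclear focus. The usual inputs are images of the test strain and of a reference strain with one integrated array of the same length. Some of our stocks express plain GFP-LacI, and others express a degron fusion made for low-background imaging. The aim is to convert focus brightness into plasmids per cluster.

1. Use the same stable GFP-LacI in both strains, reducing background with a weak promoter. Degradation removes bound repressor and raises apparent Kd by 1 + kdeg/koff, where kdeg and koff are the degradation and dissociation rates. An unsaturated degron strain read against a stable reference could be undercounted tenfold or more, even at matched background.
2. Image several expression levels with identical settings, including unlabelled cells, so that intensities are comparable and autofluorescence can be subtracted.
3. Plot background-subtracted focus intensity against the intensity of a surrounding nuclear ring. Work at the lowest expression near the plateau in each strain, because brightness then reflects the number of sites.
4. Verify that the plateau scales with operator number, since the count assumes proportionality.
5. Divide test intensity by the single-array plateau to obtain copy number.
6. Do not rescue old degron data with a half-life correction. The evidence covers one degron, and direct interference with binding may contribute. Measure the brightness ratio on identical arrays at matched background instead.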